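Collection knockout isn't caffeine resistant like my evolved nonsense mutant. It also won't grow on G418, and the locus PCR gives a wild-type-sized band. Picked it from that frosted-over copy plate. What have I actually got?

Most likely you have a strain with the gene intact, either a contaminant or a wrong stock. Assuming this is the yeast kanMX collection, G418 sensitivity and a wild-type band both say the deletion isn't there, so the caffeine result tells you nothing yet about your nonsense mutant.

There are three sources worth considering:

- A stray lab strain may have taken over a dead or weak well, which is my bet for a frosted copy plate. Some real knockout cells may survive, so spread a generous sample of the well on YPD with 200 µg/mL G418.
- You may have picked a wild-type control or a contaminated blank through a plate or orientation mix-up. Check the map and plate number. A neighbouring knockout would give the wild-type band, but should still grow on G418.
- The well may have been wrong before the copy was made. If the master gives the same results, get the strain elsewhere.

The quickest way forward is to streak from the master onto G418, alongside a known knockout and the parent. Test three or four single colonies by PCR for both cassette junctions and for loss of an internal ORF product. Flanking primers alone can mislead if the gene is close to the cassette's size, about 1.6 kb. Freeze a verified colony, then spot tenfold dilutions across a few caffeine concentrations with the collection parent, your ancestor and the evolved mutant on the same plates.

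To test causality, I'd also recreate the exact stop in your own ancestor. A stop may leave partial or altered function, so even a verified knockout that is caffeine sensitive wouldn't rule out the gene. If the rebuilt stop isn't resistant, backcross the evolved mutant to look for another mutation. For comparison, you can delete the gene in your ancestor alongside, which takes about two weeks and avoids background differences and the secondary mutations found in collection strains. Amplifying the cassette from a verified knockout with 200 to 300 bp of flank on each side makes this easy.

Let whoever keeps the collection know, as other wells on that plate may be affected.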